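An immunologist would naturally assume that a Rorc genetic tag, once cells displaying T cell receptors are excluded, picks out the rare innate lymphoid cells of a mouse. But T cells carry the tag too, and are so plentiful that those showing little receptor can outnumber the cells being sought.

A similar surprise awaits anyone taking mouse antibody panels to rats. CD4, commonly used to identify T cells, also appears on most B cells in the marginal zone of the rat spleen, which then get counted as T cells. In both cases, the marker has more owners than its users supposed.

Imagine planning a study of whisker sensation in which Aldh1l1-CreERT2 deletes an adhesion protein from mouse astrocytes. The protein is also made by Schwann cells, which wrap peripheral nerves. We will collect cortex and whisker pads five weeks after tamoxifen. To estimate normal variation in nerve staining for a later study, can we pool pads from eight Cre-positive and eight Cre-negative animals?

Pooling relies on a marker staying exclusive in a new place, which is just where unnoticed populations turn up. Aldh1l1 corresponds to the tag or to CD4, and Schwann cells to the unintended lymphocytes. If they lose the gene, pooling will lower the "normal" mean and exaggerate its spread, distorting the later sample size.

This driver cannot be presumed to spare nerves. In tongue, Aldh1l1 appears in cells bearing the Schwann cell marker S100, and the driver can significantly reduce a floxed protein in nerves. For whisker pads, that is grounds for suspicion. Co-stain them for Aldh1l1 and S100, and compare nerve staining between genotypes with one average per mouse. Base the variance estimate on the eight Cre-negative animals.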